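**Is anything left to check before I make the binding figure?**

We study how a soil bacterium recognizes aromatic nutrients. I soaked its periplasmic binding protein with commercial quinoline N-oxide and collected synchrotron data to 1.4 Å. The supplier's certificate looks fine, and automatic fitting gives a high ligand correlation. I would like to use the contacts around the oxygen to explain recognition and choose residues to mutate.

A figure drawn now could show the contacts of the wrong molecule and send you after the wrong residues. The oxygen can shift onto carbon, most likely giving 2-quinolone, whose nitrogen donates a hydrogen bond. Your certificate covers only the bottle, and the ring dominates the correlation.

Remove the ligand and pocket waters and run a simulated-annealing omit map. Test flipped poses carefully, since you have no other substituents to guide you, then see where the oxygen attaches. After N-oxide refinement, a hole on oxygen plus a peak 1.2–1.4 Å from the neighboring carbon suggests migration. A hole alone suggests loss.

If migration is plausible, give each isomer its own restraints and refine identically. Compare local residuals, oxygen B-factors, and hydrogen-bond partners. Deposit the supported species and report what you soaked. If they are indistinguishable, keep the N-oxide and say so.

X-rays are the suspected trigger on scant evidence, which you can probe by looking for growth between early and late frames. Don't explain N-oxide recognition through a relocated oxygen.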